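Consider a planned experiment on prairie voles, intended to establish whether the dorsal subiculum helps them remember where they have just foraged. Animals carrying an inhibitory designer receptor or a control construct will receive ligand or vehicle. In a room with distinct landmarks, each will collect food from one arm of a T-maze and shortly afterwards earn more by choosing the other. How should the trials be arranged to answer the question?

Most people would begin with a stationary maze and count alternations. But let a vole sample arm A, lying east. Two rules now succeed: avoid the east, or avoid the smell, texture and look of A. Losing one rule need not lower the score. That, in my view, is why rats under chemogenetic subicular inhibition show no clear deficit until the maze is rotated.

To separate the rules, move the arms while defining success by the room. Use a cross maze, always starting south with north blocked. After the sample, remove the animal and turn the maze. A 180° turn puts A in the west, while a 90° turn makes it the start or the blocked arm. Reward west regardless. With angle and direction varied unpredictably, arm identity becomes unreliable, while landmarks and direction still work.

The geometry holds for voles, though the gain in sensitivity may not. Therefore pretrain both groups on both versions and interleave sessions with matched delay and handling. Adopt rotation if it magnifies the deficit with controls comfortably above chance, and settle for the stationary maze if it exposes the deficit equally well.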